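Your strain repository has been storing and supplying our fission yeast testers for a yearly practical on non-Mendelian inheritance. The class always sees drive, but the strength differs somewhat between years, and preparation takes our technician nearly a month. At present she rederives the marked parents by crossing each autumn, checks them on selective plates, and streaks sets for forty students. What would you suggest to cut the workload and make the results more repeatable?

I'd stop rederiving the parents and run the practical from one validated, frozen pair. The annual crossing accounts for most of the work and may also explain some of the variation, since each round can reshuffle suppressors or other modifiers of drive. With a wtf driver, crossing can even create a suppressor by gene conversion of a related wtf gene, which selective plates won't reveal. How often that happens is unknown, but if a pair gives persistently weak drive, replace it or sequence the driver's closest paralogs in both parents.

Take the pair from a good year, or test two or three candidate pairs once. Check markers and mating types, then count about 300 progeny from each of three crosses under class conditions. Freeze the best pair from fresh cultures in YES with 20 to 25% glycerol at −80°C, making a master stock and ten or more working vials of each. Deposit those exact isolates with us as a backup, and do the same for a control pair that gives 50% transmission.

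Each autumn, your technician can then revive one vial per parent on YES for three days at 30 to 32°C, check the markers by replica plating, and patch out fresh cells. That takes a few hours spread over seven to ten days. One set per bench of four cuts forty sets to ten, and students can streak their own if the timetable allows.

For repeatability, mix roughly equal amounts of fresh cells, sporulate on the same medium for three days at 25°C, and keep the glusulase treatment constant, because surviving parental cells distort the ratio. Aim for 100 to 200 colonies per plate, grow them without selection, and replica plate to score. Pool the class data too. At 80% transmission, a count of 100 colonies varies by about eight percentage points either way through chance alone, whereas 2,000 brings that below two.

If setting up crosses isn't a teaching aim, she could instead prepare one large batch of spores, titre it, and hand out dilutions. Spores keep for weeks in water at 4°C, so even if students do their own crosses, a tested batch is useful insurance for any group whose mating fails.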